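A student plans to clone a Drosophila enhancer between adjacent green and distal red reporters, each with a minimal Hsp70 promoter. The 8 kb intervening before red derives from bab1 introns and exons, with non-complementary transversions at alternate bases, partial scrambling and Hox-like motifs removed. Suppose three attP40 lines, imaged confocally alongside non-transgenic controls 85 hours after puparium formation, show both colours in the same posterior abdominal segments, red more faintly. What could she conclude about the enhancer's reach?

My first question is what separates these pupae from the controls besides the enhancer. They also carry the spacer, two promoters and a green fluorophore, so subtracting non-transgenic background removes autofluorescence but cancels none of those contributions.

Could the spacer drive red by itself? Its origin gives me pause, since bab1 has abdominal enhancers. But transversions at alternate bases alter about half of every binding site, and the scrambling and removal of Hox-like motifs go further. New sites will arise by chance in 8 kb, but to mislead her they would have to assemble into an enhancer active in the same segments as hers. That seems unlikely. Activation by sequences flanking attP40 would be shared by all three lines, but would need the same coincidence. An enhancerless construct would test both directly.

Could faint red simply be green leaking across channels? That would match the pattern perfectly, and non-transgenic pupae would not reveal it. However, the usual red excitation near 561 nm barely excites GFP, so ordinary sequential scanning makes this negligible.

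I also notice that brightness does not cancel between colours. The proteins differ in maturation and detection efficiency, so fainter red need not mean weaker transcription.

I think she can reasonably conclude that the enhancer activates a minimal Hsp70 promoter across about 8 kb in this construct, retaining its segmental pattern even with another promoter nearby. That is a lower bound on its reach. To say how much activity distance costs, she would need to compare red with red in a spacerless version.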